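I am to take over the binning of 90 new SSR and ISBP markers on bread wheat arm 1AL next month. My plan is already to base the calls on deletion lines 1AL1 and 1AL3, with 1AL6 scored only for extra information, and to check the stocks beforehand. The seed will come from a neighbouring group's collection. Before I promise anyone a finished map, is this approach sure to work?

The approach works, but I should separate getting sound calls from getting a call for every marker.

My reason for sidelining 1AL6 is firm. It is listed at 0.56, yet it amplifies some markers from the bin beyond 0.61, so its bands cannot establish a proximal position. Using 1AL1 and 1AL3 avoids that inference altogether. For an arm-specific marker, I will read two bands as centromere to 0.17, a band in 1AL3 alone as 0.17–0.61, and two blanks as 0.61–1.00.

What I cannot take for granted is the borrowed seed, since it is unproven that all lots behave alike. I will run about 10 linkage-mapped markers, mostly distal, on the three lines, alongside euploid wheat, a stock without 1AL and a DNA quality control. I need to see that whatever disappears from 1AL3 also disappears from 1AL1.

As for yield, only around a third of new markers of these types end up placed. I will go ahead with 1AL1 and 1AL3, and tell the group to expect roughly 30 markers across three bins.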